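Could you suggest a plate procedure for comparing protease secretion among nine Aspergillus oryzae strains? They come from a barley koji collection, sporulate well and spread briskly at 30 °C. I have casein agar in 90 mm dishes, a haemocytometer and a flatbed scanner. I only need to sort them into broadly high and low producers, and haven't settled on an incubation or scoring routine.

Build the routine around the fact that your producers won't stay put. If something grows over the area it is changing, much of the change ends up out of sight. For you, that means digested casein lying under fresh mycelium, and a rapid spreader landing in the low group despite secreting plenty. It is tempting to score while colonies are tiny, but there may be too little enzyme by then to give a measurable ring.

Instead, let the colonies make enzyme in the warm, and develop the halos in the refrigerator. Cold stops the advance of A. oryzae while proteolysis creeps on past its edge.

Spot about 1,000 conidia on replicate plates of equal depth. Give them three days at 30 °C, mark the margins, then give them seven days at 4 °C in a closed box to limit drying. Try a few plates first, to confirm that your strains stop, a known producer clears and uninoculated agar doesn't. On day ten, flood with 0.4 M trichloroacetic acid to precipitate undigested casein. Scan, record colony and clearing diameters, and group the strains provisionally by half the difference.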